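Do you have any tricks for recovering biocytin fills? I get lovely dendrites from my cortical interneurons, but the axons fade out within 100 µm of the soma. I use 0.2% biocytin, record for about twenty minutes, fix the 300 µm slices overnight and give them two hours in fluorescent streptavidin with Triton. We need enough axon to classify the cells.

My best bet is incomplete staining, since two hours is too short for streptavidin to reach thin axons throughout a 300 µm slice. Try 1 to 2 µg/ml in PBS with 0.5% Triton for 48 hours at 4 °C on a shaker, then wash for several hours. You can unmount and restain your existing slices, which is also the easiest test.

If axons still fade, especially near the surface where staining is good, improve the fill. Use 0.4 to 0.5% biocytin, checking osmolarity, and stay whole-cell for 30 minutes. Withdraw slowly to form an outside-out patch so the soma reseals, then leave the slice in warm, oxygenated ACSF for another 30 to 60 minutes before fixing.

An axon ending abruptly in a bulb at the surface has been cut. For that, choose somata at least 50 µm deep and slices where pyramidal apical dendrites run parallel to the face.

Mount with the cell side towards the coverslip, using a spacer, and take a separate confocal stack with the soma saturated, because settings that suit dendrites often miss axons. If fluorescence remains too faint, ABC with nickel-intensified DAB is excellent for fine collaterals.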